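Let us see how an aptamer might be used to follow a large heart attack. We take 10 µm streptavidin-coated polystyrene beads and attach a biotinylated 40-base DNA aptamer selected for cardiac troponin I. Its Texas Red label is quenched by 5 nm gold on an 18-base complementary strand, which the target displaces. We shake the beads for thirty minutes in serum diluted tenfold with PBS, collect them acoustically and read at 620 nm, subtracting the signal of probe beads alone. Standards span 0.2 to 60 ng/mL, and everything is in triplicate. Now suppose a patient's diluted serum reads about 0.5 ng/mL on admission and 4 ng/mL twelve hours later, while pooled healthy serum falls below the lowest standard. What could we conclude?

Let's start where the troponin does, in injured heart muscle. It enters blood largely complexed with troponin C, and is progressively clipped into fragments. We make serum, dilute it tenfold and give it thirty minutes with the beads. Any form that the aptamer cannot recognise stays behind, so we may recover less signal than free troponin standards would give. That could affect the absolute concentration, but recognition would have to improve eightfold between samples to invent this rise, which is unlikely.

Next, troponin displaces the gold-bearing strand, and the unquenched Texas Red stays on the bead for us to collect. Could another protein release that strand? At troponin-like concentrations, it would need considerable affinity for the aptamer to compete with an 18-base duplex. Albumin and immunoglobulins are vastly more abundant, but they are also in our healthy pool, which reads below 0.2 ng/mL. An interferent would have to give over twenty times that apparent concentration and climb within this patient just when troponin should. That is a much less likely explanation than troponin itself.

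Finally, we turn bead fluorescence into a number. Subtracting probe beads alone removes incomplete quenching, but leaves any effect of serum, such as nucleases cutting the quencher free. Again, the healthy serum has had the same dilution, incubation and collection, so ordinary serum background is too small to explain the later reading. It matters more for the admission value, which is only 2.5 times our lowest standard.

We can conclude that troponin I was already elevated on admission and rose substantially. Both readings lie within the standards, and correcting for dilution gives about 5 and 40 ng/mL in serum, a roughly eightfold rise on this assay's calibration. That indicates acute myocardial injury and fits a large evolving infarction, given matching symptoms and ECG findings. Two samples cannot tell us the peak or the exact infarct size.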